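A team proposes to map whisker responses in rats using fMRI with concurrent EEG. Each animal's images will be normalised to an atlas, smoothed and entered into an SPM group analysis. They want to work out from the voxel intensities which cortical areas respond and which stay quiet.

Assume that local darkening multiplies intensity by a constant a, giving mean M = aB, where B is the undarkened mean. Below 80% of the global mean, SPM discards the voxel, so it looks quiet without being tested. This is known in human left parietal cortex, so rats merit a check.

Averaging animals with similar B gives G ≈ āB. Multiplying each volume by G / M, avoiding near-zero M, therefore replaces a with the average ā. Shared darkening and signal-to-noise stay unchanged.

Rescaling is workable, though not shown to surpass changing the mask. Inspect masks and means first, rescale where usable cortex is missing, then refit and interpret only covered areas.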